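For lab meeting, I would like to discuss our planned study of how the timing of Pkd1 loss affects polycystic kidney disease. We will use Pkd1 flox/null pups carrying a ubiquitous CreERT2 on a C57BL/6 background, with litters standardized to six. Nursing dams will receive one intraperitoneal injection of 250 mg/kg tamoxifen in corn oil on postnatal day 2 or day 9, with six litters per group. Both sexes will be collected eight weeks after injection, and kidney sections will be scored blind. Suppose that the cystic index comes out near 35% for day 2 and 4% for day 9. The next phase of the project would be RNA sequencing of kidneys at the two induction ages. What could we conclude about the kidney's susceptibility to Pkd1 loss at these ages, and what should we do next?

A ninefold difference is not needed to make this interesting: any large gap would fit the established sensitivity of the immature kidney to Pkd1 loss. But day 9 is still within the period of rapid kidney growth, before the usual transition at around two weeks, so a cystic index of only 4% deserves a closer look.

The day 9 animals are a week older at collection, but both groups have eight weeks to form cysts, so follow-up time is an unlikely explanation. A shared background, standardized litters and blind scoring address several other biases, and sex imbalance is unlikely to produce so large a gap.

The dose, however, is matched only in the dams. Pups receive tamoxifen and its metabolites through milk, and milk intake per gram, body size and drug clearance all change between these ages. Older pups might therefore delete Pkd1 in fewer tubular cells. Ubiquitous CreERT2 does not guarantee equal activation, and although flox/null cells need only one recombination event, any that escape it keep a working allele. Severe disease at day 2 shows that delivery worked at that age, without validating day 9. Continued exposure through milk could also push some day 9 deletion into the transition period.

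Measuring deletion in the eight-week kidneys would not settle this, because cyst growth itself expands the deleted population. RNA sequencing would inherit the same ambiguity, since fewer deleted cells can look like a weaker response to deletion.

I would conclude that dosing the dam on day 2 causes much more disease, while leaving the kidney's intrinsic susceptibility unresolved. Before sequencing, dose separate litters at each age and collect kidneys at the same short interval, about five days, before substantial cyst expansion. Quantify recombination at Pkd1 itself by digital PCR in tubule-enriched samples, treating the litter as the replicate. Proceed if deletion is comparable, and otherwise adjust dosing until it is and repeat the cyst comparison.

I expect some real age effect, with moderate confidence, but unequal deletion could account for much of this particular gap.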